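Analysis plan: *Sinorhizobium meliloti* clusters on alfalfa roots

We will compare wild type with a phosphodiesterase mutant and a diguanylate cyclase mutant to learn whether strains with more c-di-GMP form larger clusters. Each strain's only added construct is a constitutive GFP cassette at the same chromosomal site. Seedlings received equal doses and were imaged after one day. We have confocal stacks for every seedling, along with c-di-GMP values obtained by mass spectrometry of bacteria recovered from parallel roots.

Cluster sizes can mislead when the imaged cells carry a c-di-GMP biosensor, because the strain that induces it most may aggregate abnormally in the host. Morphology must then come from separate hosts given plainly labeled bacteria.

Here the cells already carry only constitutive GFP, and c-di-GMP is measured chemically after harvest. No reporter is induced by the signal, so additional reference groups are unnecessary. We will segment the existing stacks with one rule, retain seedlings without clusters, and compare areas, counts and c-di-GMP among strains, using the seedling as the imaging replicate.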